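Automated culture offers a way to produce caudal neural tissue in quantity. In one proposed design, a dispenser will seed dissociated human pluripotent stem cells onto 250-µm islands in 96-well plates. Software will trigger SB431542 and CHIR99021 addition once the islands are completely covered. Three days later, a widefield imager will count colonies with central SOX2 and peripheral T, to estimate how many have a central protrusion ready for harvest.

Both the trigger and the readout need checking. Aggregate-seeded H9 cells on 350-µm islands mostly form domes when induced at full coverage, yet usually keep this marker pattern. With single cells on smaller islands, earlier induction remains the best bet but should be confirmed. Seed one suspension to reach about 50%, 70%, 90% and complete coverage, and induce all wells together. On day three, use confocal side views to distinguish local protrusions on flat bases from colony-wide domes. Set the trigger initially to the highest coverage that reliably yields protrusions.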